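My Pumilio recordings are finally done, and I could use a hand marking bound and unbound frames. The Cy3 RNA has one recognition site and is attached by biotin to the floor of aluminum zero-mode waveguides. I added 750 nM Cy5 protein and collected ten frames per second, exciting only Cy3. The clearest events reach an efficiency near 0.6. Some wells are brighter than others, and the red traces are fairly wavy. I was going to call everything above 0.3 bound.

Check whether the donor stays level during those red waves. If it does, they are probably Cy5 protein clinging to the well, which shows up even when you excite only Cy3. That light can push an empty RNA past 0.3, inventing events and joining neighboring ones. Real binding takes light from the donor, so use a score that demands this.

Start with intensities corrected for background and bleed-through, and drop frames where Cy3 goes fully dark, since blinks and bleaching would mimic binding. Find each RNA's unbound donor level, D0, from the median of its upper plateau. Then multiply the acceptor intensity by the squared donor change in every frame: M = A × (D − D0)². A red wave alone gives almost zero, whereas binding makes both factors large.

Because your wells vary in brightness, draw a separate threshold for each trace, above its baseline noise and below its clearly anticorrelated events. Mark frames exceeding it as bound.

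The approach rests on example traces only, so test it with a nonbinding site and the same 750 nM labeled protein. You should see almost no events.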